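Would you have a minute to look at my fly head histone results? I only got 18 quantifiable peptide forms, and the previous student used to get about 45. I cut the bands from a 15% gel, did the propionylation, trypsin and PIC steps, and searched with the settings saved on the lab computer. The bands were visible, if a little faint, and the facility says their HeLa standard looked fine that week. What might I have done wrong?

You may have done nothing wrong beyond loading too little. Faint bands make low input my first guess, since rare forms disappear first, and the good HeLa run makes the instrument unlikely. Your existing data should separate the possibilities.

1. If abundant peptides are present but weak, and mainly rare forms are missing, input or recovery is the problem. Try two to three times as many heads, homogenize thoroughly, and use low-binding tubes.
2. Incomplete labeling could be hiding peptides. Search again with propionylation and N-terminal PIC variable, allowing cleavage at lysine. Many lysine cleavages mean you need fresh anhydride and two rounds near pH 8. Free N-termini implicate the PIC step, so use fresh reagent, wash the gel well, and replace any ammonium bicarbonate with triethylammonium bicarbonate, because ammonia consumes PIC. The in-solution recipe (1% PIC stock, one hour) can also leave gel extracts partly unlabeled. If you used that, try 3 µl of 5% (v/v) PIC in acetonitrile per 10 µl of buffered peptides for 90 minutes at 37 °C, then recheck.
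3. The saved settings may not match your chemistry. Reprocess one of the previous student's raw files, which is the quickest check and worth doing first. If it also gives far fewer than 45, check for Arg-C specificity, the right label masses, and monomethyl lysine entered as methyl plus propionyl.

Next time, process about 1 µg of commercial histones alongside your samples, since a HeLa digest doesn't test your chemistry. If that works and the heads still don't, concentrate on the extraction, starting with isolating nuclei before acid extraction.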